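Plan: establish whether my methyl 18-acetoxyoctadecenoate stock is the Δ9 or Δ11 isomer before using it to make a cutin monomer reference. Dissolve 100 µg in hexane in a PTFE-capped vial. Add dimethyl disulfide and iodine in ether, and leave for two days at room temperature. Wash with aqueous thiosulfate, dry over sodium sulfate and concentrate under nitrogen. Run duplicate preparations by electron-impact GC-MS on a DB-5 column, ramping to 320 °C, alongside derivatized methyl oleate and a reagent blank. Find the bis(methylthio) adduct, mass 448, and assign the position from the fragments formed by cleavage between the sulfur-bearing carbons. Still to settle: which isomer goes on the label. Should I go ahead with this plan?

The first thing I want to know is whether the two isomers give different fragments, since an oxygenated tail could make the two ends of the chain hard to tell apart. The starting ester has a mass of 354, and dimethyl disulfide adds 94, so 448 is right. Cleaving the Δ9 adduct should give m/z 217 from the methyl ester end and 231 from the acetoxy end. The Δ11 adduct should give 245 and 203, respectively. Each pair sums to 448, and the pairs do not overlap.

Could secondary fragmentation blur that? The acetoxy fragment may lose acetic acid readily, giving 171 for Δ9 or 143 for Δ11, while methanol loss from the ester fragment gives 185 or 213. These remain distinct, so even a weak molecular ion or acetoxy fragment would leave the position readable. A mixed stock should show both sets.

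Next I wonder whether the acetate survives. Iodine at room temperature and a brief thiosulfate wash are mild conditions for a primary acetate, so substantial cleavage seems unlikely. The addition should not move the double bond, and a monoene avoids the cyclic products that complicate polyenes. Two days should give ample adduct from 100 µg, and any unreacted ester will elute earlier.

The adduct is fairly heavy, but a DB-5 column taken to 320 °C should elute it. Methyl oleate will check the chemistry through its 390, 217 and 173 ions. It shares 217 with the Δ9 candidate, but its adduct elutes well before the acetoxy compound, so carryover is unlikely to mislead.

I am confident that none of these risks warrants a change, and I would go ahead as planned. Label the stock Δ9 if the adduct peak shows 217 with 231 or 171, and Δ11 if it shows 245 with 203 or 143.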